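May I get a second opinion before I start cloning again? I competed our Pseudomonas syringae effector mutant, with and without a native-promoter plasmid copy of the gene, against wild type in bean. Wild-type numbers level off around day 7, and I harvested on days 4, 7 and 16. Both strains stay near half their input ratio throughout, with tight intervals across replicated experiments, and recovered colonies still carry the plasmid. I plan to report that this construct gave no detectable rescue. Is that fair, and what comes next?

Your day 16 harvest falls well into the plateau, with the mutant still attenuated. Slow plasmid rescue gets mistaken for failure when sampling stops during growth or just as numbers level off. You went well beyond that, so report no detectable rescue through day 16, with confidence intervals.

Next, compete wild type carrying the construct against plain wild type in leaves and rich medium. A leaf-only cost suggests an infection-specific effect, while a cost in medium suggests general burden. Then try single-copy chromosomal complementation, and check that an independent deletion reproduces the defect.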